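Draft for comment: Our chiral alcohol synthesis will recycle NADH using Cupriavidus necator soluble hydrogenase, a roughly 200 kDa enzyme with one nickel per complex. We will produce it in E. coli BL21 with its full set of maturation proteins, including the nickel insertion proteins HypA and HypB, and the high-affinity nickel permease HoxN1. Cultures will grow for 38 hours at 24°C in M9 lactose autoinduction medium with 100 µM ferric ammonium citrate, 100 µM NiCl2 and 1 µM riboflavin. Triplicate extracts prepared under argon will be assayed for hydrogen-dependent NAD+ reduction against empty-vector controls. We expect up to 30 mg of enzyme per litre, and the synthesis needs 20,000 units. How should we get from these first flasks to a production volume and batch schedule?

The volume follows from units per litre, so let's see whether these flasks will give a figure worth scaling. Incomplete maturation could leave plenty of protein with little activity, but you supply the full machinery and measure activity directly. Host background is covered by the empty vector. Oxygen damage seems unlikely to dominate, since this enzyme is known to be oxygen tolerant and you extract under argon.

Is there enough nickel? At 200 kDa, 30 mg per litre is 0.15 µM enzyme, which needs 0.15 µM nickel. You are adding nearly 700 times that. A large excess is customary, and BL21 is known to take up nickel poorly, so ordinarily I'd leave it. But you have already addressed poor uptake with HoxN1. The dose that compensates for a missing transporter is now being given to cells that have one, in a minimal medium with no added amino acids to bind the metal.

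Could the cells cope anyway? Efflux and the permease's limited capacity might protect them, but HypA and HypB are delivery proteins and won't store a large surplus. Excess nickel disrupts iron and zinc enzymes, and these cells must make all their own amino acids while building a hydrogenase rich in iron-sulfur clusters for 38 hours. I think there is a substantial risk that the permease and the high dose together lower the active yield, though results on this differ between labs. Your triplicates could agree nicely and beat the empty vector, and you would then size production around partly poisoned cultures.

So I'd run the first flasks at 1, 10 and 100 µM NiCl2, keeping everything else fixed, and choose by total units per litre. Even the lowest supplies over six times the calculated need. I expect a lower dose to win, though I can't say which.

Then divide 20,000 by the winning yield after processing losses. Purely as an illustration, 1,000 units per litre at 50% recovery means 40 litres, or four 10 litre batches over two weeks. Book the vessels once the nickel comparison has supplied the real number.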